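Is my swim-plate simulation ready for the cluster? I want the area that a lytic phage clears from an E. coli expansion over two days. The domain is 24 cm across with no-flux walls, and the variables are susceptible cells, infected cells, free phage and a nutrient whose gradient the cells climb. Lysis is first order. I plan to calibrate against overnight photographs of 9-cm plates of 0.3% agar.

Best answer: You are lumping processes together, calibrating on early behaviour and predicting late behaviour. That is risky wherever timing and spatial feedback determine the outcome, since the calibration may end before the shortcuts matter.

On a plate, lysis spares attractant, which eventually steers the flanking bacteria into the cleared sector. Using one substance as both food and signal wrongly keeps the boundaries straight. First-order lysis implies an exponential latent period, which wrongly keeps them diverging. Your photographs would seem to confirm both, and your two-day area would be too large.

The real wedge can pinch shut, with only a slender infection accompanying the front thereafter. Before submitting, give attractant its own equation and replace the infected class with a chain of about 1/CV² stages, using the latent period's coefficient of variation. Let infected cells swim and consume without dividing. Make lysis rate and burst size fall as nutrient runs out, or clearing will spread too fast behind the front. Fit chemotactic strength and bacterial diffusion to front speed, then check successive outlines against a 24-cm plate followed for 48 hours.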